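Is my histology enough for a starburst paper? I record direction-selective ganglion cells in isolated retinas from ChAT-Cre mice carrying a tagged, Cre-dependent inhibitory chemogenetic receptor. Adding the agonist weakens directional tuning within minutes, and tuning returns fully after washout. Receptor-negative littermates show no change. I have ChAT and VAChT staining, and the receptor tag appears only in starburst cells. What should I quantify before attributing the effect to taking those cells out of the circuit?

Most people would start with marker overlap and a comparison of baseline, drug and washout, and that is appropriate here.

Selective staining becomes misleading when it is used to vouch for an immunotoxin. Living cells can take up a toxin and die despite being unstained in fixed sections, so horizontal cells may vanish along with starbursts. Such lesions call for counts across all retinal layers. Your effect reverses on washout, however, and dead cells do not come back. Hidden cell loss cannot explain it.

Report the fraction of ChAT cells carrying the tag and the fraction of tagged cells expressing ChAT. For each recorded cell, calculate (preferred response − null response) / (preferred response + null response) in all three conditions. Average within each mouse, then compare the drug-induced change between receptor-positive and receptor-negative animals. That comparison controls for the agonist acting elsewhere.

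If the numbers bear out your description, go ahead and attribute the weaker tuning to starburst suppression. Your histology is sufficient.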